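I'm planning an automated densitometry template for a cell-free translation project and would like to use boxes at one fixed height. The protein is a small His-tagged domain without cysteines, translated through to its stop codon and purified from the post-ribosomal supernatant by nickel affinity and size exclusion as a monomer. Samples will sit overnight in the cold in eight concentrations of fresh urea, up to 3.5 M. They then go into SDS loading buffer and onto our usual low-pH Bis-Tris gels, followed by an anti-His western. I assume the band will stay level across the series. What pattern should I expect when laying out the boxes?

Would unfolding in urea move the band? It could on a native gel. Here, every sample goes into SDS, which should erase differences in folding for an ordinary small domain. The urea is uncharged and does not travel with the protein.

Could the lanes contain chemically different species? Low-pH Bis-Tris gels preserve peptidyl-tRNA, which runs well above the free chain. That would matter for stalled translation products. But this protein reaches its stop codon, comes from the post-ribosomal supernatant and is purified as a monomer. I expect essentially no attached tRNA. Could disulfides form as it unfolds? There are no cysteines, so they cannot.

What about carbamylation increasing along the series? Urea slowly yields cyanate, which modifies amino groups. Fresh solutions and one cold night should keep that slight. A few such modifications would barely change mobility in SDS anyway.

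Is the lowest-urea lane a fair guide to the others? The higher-urea samples are denser, but 3.5 M is modest and the loading buffer dilutes it. I might expect slight differences in band width, which an ordinary box accommodates. Could a trace protease attack the partly unfolded protein? Two purification steps and the cold make that unlikely. It would mainly weaken the full-length band without moving it. Could the domain resist SDS in some lanes? A few unusually stable proteins do, but nothing you describe points that way.

I expect a single band at the same apparent molecular weight in all eight lanes, with no step or steady drift as urea rises. I am confident enough to recommend the template as planned. Lay out equal-sized boxes in one level row, centred on the monomer, with your usual margin.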